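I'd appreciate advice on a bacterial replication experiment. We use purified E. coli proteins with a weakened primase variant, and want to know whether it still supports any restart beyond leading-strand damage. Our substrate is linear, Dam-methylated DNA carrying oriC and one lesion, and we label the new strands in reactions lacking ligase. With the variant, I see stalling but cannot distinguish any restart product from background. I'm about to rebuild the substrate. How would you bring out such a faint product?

Stagger unique sites for three duplex-specific enzymes at roughly 20, 50 and 85 nt past the lesion. Re-priming leaves a gap that protects sites from cutting, but lagging-strand daughters can also resist at 20 nt, so a lone nearby site may exaggerate restart. Gaps can extend beyond 85 nt, although the evidence is qualitative and from yeast. Your primase may restart closer, so calibrate with wild-type protein first.

Put the lesion 2.5 kb from an origin-proximal cut and 6 kb from the end. After replication, make that cut and electroelute full-length DNA from a native gel. Digest portions with DpnI plus the first, first two, or all three enzymes, then separate them in native and denaturing dimensions.

Take the narrowest window that clears Okazaki fragments from the resistant band while preserving strands of 2.5 kb and just under 6 kb. Both should vanish without the lesion or without DnaA. A distant cut cannot substitute, because lagging-strand daughters are also duplex there. Report a minimum, since shorter gaps are destroyed.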